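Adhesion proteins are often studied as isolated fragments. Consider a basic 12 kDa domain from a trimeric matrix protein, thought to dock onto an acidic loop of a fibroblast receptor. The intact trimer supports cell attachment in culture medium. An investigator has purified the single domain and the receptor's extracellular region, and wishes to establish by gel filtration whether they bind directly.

The experiment should begin almost without salt, with both proteins and the column in 20 mM HEPES, 5 mM NaCl, pH 7.2. Screening and dilution can undo an isolated electrostatic contact at just 10 mM NaCl, well below the customary 50 mM. This limit is sparsely documented and should be checked by raising the salt gradually. Adsorption of the free basic domain is a tolerable price, so binding is judged by co-elution on SDS-PAGE against each protein alone. Because low salt favors artifacts, confirmation requires a resin-free method, such as native mass spectrometry in 5 mM ammonium acetate.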